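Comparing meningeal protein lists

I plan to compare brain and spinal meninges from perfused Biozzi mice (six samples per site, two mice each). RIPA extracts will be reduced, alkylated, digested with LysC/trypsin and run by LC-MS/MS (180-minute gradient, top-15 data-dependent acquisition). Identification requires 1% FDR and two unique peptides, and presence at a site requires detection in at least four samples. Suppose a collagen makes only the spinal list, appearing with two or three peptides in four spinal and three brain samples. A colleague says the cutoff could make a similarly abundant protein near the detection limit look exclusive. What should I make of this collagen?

If I follow this collagen from the animal onward, it starts in the meningeal matrix, quite possibly cross-linked into fibrils. Perfusion and dissection leave it largely intact. In RIPA, however, much of a mature fibrillar collagen stays insoluble and is lost when the lysate is cleared, so the molecules reaching the digest are the extractable minority. Its hydroxylated peptides may then go unrecognised unless the search allows for them. These losses could be large, which means I can't equate two or three peptides with scarcity in the tissue. They would create a site difference only if extractability or modification differed between sites, and I see nothing here that requires that.

Next, each surviving peptide elutes for perhaps tens of seconds, competing for one of fifteen fragmentation slots per cycle. A weak precursor gets picked in one run and missed in another. With only two or three peptides identified, missing one or two turns the protein from present to absent.

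How much of that chance variation would I need to explain the lists? Just one sample's worth. One more brain detection would put the collagen on both lists, and one fewer spinal detection would put it on neither. If detection were a coin toss at both sites, three of six would occur about 31% of the time and four of six about 23%. Both are entirely ordinary outcomes, and the 1% FDR does nothing to control missed detections.

So I agree with your colleague: the apparent exclusivity comes from the cutoff. I would report the collagen as detected at both sites, in four of six spinal and three of six brain samples, with no evidence of spinal enrichment, although equal abundance isn't established either. If it matters, I would compare normalised precursor intensities for the same peptides across all twelve runs, or use targeted PRM, including the solubilised RIPA pellet if total collagen is the question.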